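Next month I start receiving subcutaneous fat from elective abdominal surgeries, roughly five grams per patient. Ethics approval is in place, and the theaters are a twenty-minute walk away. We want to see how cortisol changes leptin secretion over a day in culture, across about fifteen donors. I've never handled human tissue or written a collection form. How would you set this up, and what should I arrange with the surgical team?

I'd use explants, with every donor providing both vehicle and cortisol wells. They are more forgiving than isolated adipocytes, and five grams is plenty. Treat the first two or three samples as pilots.

Ask the surgeon for fat cut by scalpel, without diathermy, from the same site and layer soon after incision. Above all, speak to the anesthetist, because dexamethasone is routinely given at induction for nausea and could mask your effect. Ask whether it can wait until after sampling, or recruit patients who won't receive it. Exclude recent systemic steroid users and aim for first morning cases. Agree who takes consent and who calls you, and supply labeled sterile pots of Medium 199 marked "no formalin". Carry them at room temperature in sealed secondary packaging, aiming to start processing within an hour.

Keep the form to one page, covering study ID, consent confirmation, age, sex, menopausal status, BMI, diabetes, medications, operation, fasting duration, perioperative steroids, sampling site and weight. Record the times of induction, excision and culture. Before starting, arrange biosafety approval and hepatitis B vaccination, and plan to work in a class II cabinet.

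Trim away vessels and burnt tissue, mince to 5 to 10 mg pieces, and wash well. Put about 100 mg in 1 to 2 mL of serum-free Medium 199 with antibiotics and 0.1 to 1% BSA, at 37°C in 5% CO2. Rest overnight to reduce carryover of the patient's hormones, then change to vehicle or 10, 100 and 1,000 nM cortisol in triplicate, with matched solvent. Insulin enhances the leptin response, so hold it constant, say at 1 nM, or include it as a second factor.

Collect medium at 24 hours, freeze aliquots at minus 80°C, and blot and weigh the tissue. If the pilot response is weak, extend to 48 hours. Find your ELISA dilution during the pilots, keep each donor on one plate, and analyze log leptin per gram with donor as the experimental unit.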